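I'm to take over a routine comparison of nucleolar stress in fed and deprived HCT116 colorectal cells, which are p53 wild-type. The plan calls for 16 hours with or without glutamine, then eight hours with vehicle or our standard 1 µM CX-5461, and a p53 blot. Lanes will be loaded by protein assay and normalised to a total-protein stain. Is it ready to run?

The obvious worry is that deprived wells will hold fewer cells, but loading by protein covers that. What bothers me is the word "standard". One setting, worked out in cells that respond easily, is being applied to cells in another state. If they need more, I'll see nothing, however intact their machinery. Protein tagging with the enzyme UltraID goes this way: the brief biotin pulse used for cell lines can leave primary T cells blank, yet more biotin for longer labels them.

My deprived wells are the T cells here, and I might read their flat p53 as a failure somewhere beyond the nucleolus.

So it isn't ready. With glutamine absent, 1 µM can leave pre-rRNA itself at vehicle level. The cells go on making uL5 and uL18, which carry the signal to p53, so failed translation isn't the explanation, and no other is established. About 10 µM can restore both responses. I'll add 3 and 10 µM in both media, collect RNA from parallel wells, and compare pre-rRNA and p53 with each medium's own vehicle. I'll interpret a flat p53 band only where pre-rRNA has fallen.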